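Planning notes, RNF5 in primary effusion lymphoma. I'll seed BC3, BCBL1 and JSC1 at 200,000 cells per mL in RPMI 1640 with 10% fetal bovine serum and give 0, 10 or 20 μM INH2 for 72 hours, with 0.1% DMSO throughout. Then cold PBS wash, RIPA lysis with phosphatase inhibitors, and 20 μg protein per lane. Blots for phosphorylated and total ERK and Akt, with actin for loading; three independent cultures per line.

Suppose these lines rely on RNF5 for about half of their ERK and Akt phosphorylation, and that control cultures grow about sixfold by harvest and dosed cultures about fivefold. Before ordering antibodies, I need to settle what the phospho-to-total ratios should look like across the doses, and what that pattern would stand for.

Let's follow the phosphate from the living cell to the band. If RNF5 supports half of the phosphorylation, fully inhibiting it takes each signal from 1 to about 0.5, and partial inhibition leaves it somewhere between.

Could we lose phosphate in the flask simply because three days of drug poisons the cells? Sixfold growth is about 2.6 doublings and fivefold is about 2.3, so net growth is only about 10% slower. To halve a ratio through sick or dead cells, we would need roughly half the harvested protein to come from cells that had stopped signalling. That fits poorly with a fivefold expansion. Crowding is also an unlikely explanation, since the cultures finish at similar densities, about 1.2 and 1.0 million per mL, and any medium exhaustion would slightly depress the controls.

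Next we pellet and wash, leaving medium and small debris behind. Phosphatases could strip some signal here, but the cold slows them, the inhibitors take over at lysis, and every dose gets the same handling. RIPA extracts both cytoplasmic and nuclear ERK and Akt well, so little should remain in the insoluble pellet. Loading 20 μg removes the difference in cell yield, and dividing by total kinase accounts for changes in its abundance. None of these steps gives us a dose-dependent loss approaching twofold.

So we should expect both phospho-to-total ratios to fall in all three lines, with total ERK, total Akt and actin roughly steady. With DMSO set to 1, a rough guide is 0.6 to 0.8 at 10 μM and 0.5 to 0.6 at 20 μM, although both could sit near 0.5 if 10 μM already saturates RNF5. Under our assumptions, that pattern represents loss of RNF5-supported signalling in cells that are still growing, and the remaining half is largely RNF5-independent. We can order the antibodies as planned.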